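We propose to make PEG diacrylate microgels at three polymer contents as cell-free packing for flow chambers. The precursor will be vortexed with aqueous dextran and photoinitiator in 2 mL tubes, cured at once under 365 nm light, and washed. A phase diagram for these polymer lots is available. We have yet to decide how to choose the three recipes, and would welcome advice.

Ultraviolet damage is the customary objection, but there are no cells here to harm. My concern is that the material is solidified straight after agitation. Equilibrium data describe where a mixture ends up, and setting it early can preserve quite another composition. Your droplets may hold less PEG than the diagram promises, so three recipes chosen by their PEG-rich endpoints could give nearly the same packing.

In thiol-norbornene PEG microgels vortexed with dextran and cured immediately, pellet polymer content follows overall PEG roughly linearly, rather than the endpoint, probably because mixing partly homogenizes the phases. For diacrylate this is only a suspicion, so include a test. Span at least twofold in overall PEG, with enough dextran to stay well inside the two-phase region and keep the dextran-rich phase in excess. Add a fourth batch matching the middle one in overall PEG but lying on another tie-line. Cure all after the same short delay, and measure washed, swollen, identically packed pellets by thermogravimetry. If the matched pair agree, fit content against overall PEG, with an intercept, and interpolate your three recipes.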